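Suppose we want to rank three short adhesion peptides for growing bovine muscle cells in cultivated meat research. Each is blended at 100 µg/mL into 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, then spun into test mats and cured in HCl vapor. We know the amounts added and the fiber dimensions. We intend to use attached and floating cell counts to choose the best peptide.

Start with the attached fraction, A = attached/(attached + floating). As a rough model below saturation, write A = B + kLR, where B is background attachment, k is peptide effectiveness, L is loading and R is the fraction retained.

Equal loading reveals differences in k only if R is substantial and comparable. Yet curing fixes the fibers without fixing the peptide. Starting with water or medium drives R toward zero over about a day, so every candidate gives A ≈ B, the plain PVA value. Raising L does not rescue this.

We must therefore protect R before washing. Transfer dry, cured mats directly into corrosive 1 M NaOH for 12 hours at room temperature, then wash with medium until the pH matches fresh medium. This step is empirical, and its mechanism is unknown. Check each candidate's alkali tolerance, and estimate R using fluorescent peptide with pH-matched standards.

Weak sticking makes B about 0.8, so reduce it by shaking at 50 rpm for 10 minutes a few hours after seeding. Measure B on NaOH-treated, peptide-free mats, and rank by A − B.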